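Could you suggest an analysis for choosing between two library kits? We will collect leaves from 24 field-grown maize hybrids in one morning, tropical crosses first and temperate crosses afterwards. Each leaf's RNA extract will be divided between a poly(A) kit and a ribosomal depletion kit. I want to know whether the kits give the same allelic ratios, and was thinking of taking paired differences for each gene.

Paired differences are the right analysis. Your collection schedule would matter if you were comparing tropical with temperate crosses. Allelic ratios at hundreds of genes in field maize leaves vary with the order of picking, so populations gathered in succession are confounded with sampling.

Here, however, both kits receive the same extract. The two sides of every comparison have an identical collection time and field position, and whatever those did to the true ratio is present in both tubes.

Run both sets of libraries through the same allele-counting pipeline, with your normal filters for reference bias and coverage. For each gene in each extract, calculate log2(allele 1/allele 2) under each kit, keeping the allele labels consistent, and subtract one from the other. Estimate the mean difference and its confidence interval across extracts, and control the false discovery rate if you test genes individually. Plot the differences against read depth too, since low counts make agreement look worse.

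For this question you need neither a new route through the field nor a term for order. Go ahead as planned.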